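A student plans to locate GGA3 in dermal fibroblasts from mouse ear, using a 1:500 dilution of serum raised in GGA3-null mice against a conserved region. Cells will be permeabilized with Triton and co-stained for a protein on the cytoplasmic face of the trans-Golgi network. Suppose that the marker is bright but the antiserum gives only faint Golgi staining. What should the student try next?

Poor permeabilization is unlikely, because the marker antibody reaches the same membrane surface. The untested premise is that these cells contain this particular member of a protein family. If they have very little, a weak signal can come from its relatives, and amplification raises that signal without making it any more specific.

Mouse dermal fibroblasts express GGA1 well and GGA3 barely, if detectably. More serum or a brighter secondary might therefore yield a handsome picture of GGA1, mislabelled as GGA3.

The next experiment should be a blot. Serum from a knockout can recognize paralogs despite the host's presumed tolerance, so the student must learn what is available to be stained. Run 25 µg of ear fibroblast lysate beside mouse brain and 2–8 ng of purified standards, probing for each GGA. If GGA3 is undetectable, stop optimizing and change to expressing cells, such as human fibroblasts. Since blots do not settle behaviour in fixed cells, accept staining only if it is lost on GGA3 knockout or verified knockdown.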